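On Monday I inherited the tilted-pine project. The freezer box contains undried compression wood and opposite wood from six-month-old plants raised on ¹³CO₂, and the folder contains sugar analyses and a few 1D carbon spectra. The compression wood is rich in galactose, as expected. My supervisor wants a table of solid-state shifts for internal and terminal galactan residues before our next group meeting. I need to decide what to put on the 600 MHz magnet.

I mustn't assume that undried means mobile. Galactan in this tissue is restrained and disordered, so fast-recycle direct polarisation won't lift it clear of cellulose, and an INADEQUATE walk would stall among broad peaks. Since that is known from just one pine species, I'll first compare cross polarisation (CP) with direct polarisation at 2 s and 20 s. Only sharp galactan favoured at 2 s would send me back to INADEQUATE.

What I need is a view of the whole residue from C4. CP proton-driven spin diffusion gives me that at 30 ms mixing, while 400 ms would draw in adjacent polymers. I'll run and process both woods the same way.

Then I'll take traces at 78.5 ppm for internal, 4-linked residues and 69.5 ppm for terminal ones. From each compression trace I'll subtract the galactan-poor opposite trace, scaled on cellulose C4 at 89 ppm. Peaks enter my table only if their positions survive rescaling. The internal residue should show signals near 105, 72–76 and 62 ppm, and I expect them to be broad. I'll leave quantities to the sugar analyses.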